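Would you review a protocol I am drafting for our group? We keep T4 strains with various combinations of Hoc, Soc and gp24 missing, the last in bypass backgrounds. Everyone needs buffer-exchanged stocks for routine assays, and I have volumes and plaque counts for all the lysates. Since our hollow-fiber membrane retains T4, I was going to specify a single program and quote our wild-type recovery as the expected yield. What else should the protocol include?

Add a separate route for strains lacking both gp24 and Hoc. Hoc seems dispensable in most stability tests, but this combination can lose infectivity during pumped filtration, so your quoted yield could be much too high.

Make gravity or low-pressure size exclusion their default. Users should run Sepharose 4B in the final buffer and pool the void-volume fractions. The diluted product often suffices for routine assays. Otherwise, they should start with a richer lysate.

Require a small pilot beside wild type before any mutant is pumped in bulk, because the limited evidence defines no safe settings. It should reproduce the full run's pressure, flow and pump passes. Have users plate the feed, exchanged sample, concentrate and permeate in replicate on one day, reporting recovery as (titer × volume out)/(titer × volume in).

They should also check a rinse for trapped phage and an equally aged, unpumped sample for decay in buffer. Mutant-specific loss beyond leakage, trapping and decay suggests mechanical injury. Approve scale-up after consistently sufficient recovery, specify cool, near-neutral storage, and require a fresh titer before use.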